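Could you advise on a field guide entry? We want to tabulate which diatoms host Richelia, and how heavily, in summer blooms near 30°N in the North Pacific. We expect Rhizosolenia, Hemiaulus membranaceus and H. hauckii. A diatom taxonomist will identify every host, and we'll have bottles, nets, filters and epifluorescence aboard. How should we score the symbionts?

Most people would worry about confusing the two Hemiaulus species, but your taxonomist covers that.

What concerns me is applying one recognition rule across several populations. Any relative that lacks the chosen badge gets put in the wrong category. Standard DNA markers for livestock-associated Staphylococcus aureus CC398, for instance, miss a separate Chinese animal lineage and label it human.

Your customary badge would be orange fluorescence on filters. It works for the first two hosts, but could put H. hauckii in your guide as a non-host.

In those blooms, its Richelia can fluoresce only red and be concealed on filters, even when more than 99% of cells have it. So take gentle tows and examine this species alive, in seawater on glass. Count cells from many chains, then press the coverslip lightly and tease the contents apart. With optics that pass red, score every trichome with a terminal heterocyst, and note its colour. Call a cell negative only after dispersal. Tabulate prevalence and mean heterocysts per positive host, and multiply both by bottle counts of hosts per litre for abundance.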